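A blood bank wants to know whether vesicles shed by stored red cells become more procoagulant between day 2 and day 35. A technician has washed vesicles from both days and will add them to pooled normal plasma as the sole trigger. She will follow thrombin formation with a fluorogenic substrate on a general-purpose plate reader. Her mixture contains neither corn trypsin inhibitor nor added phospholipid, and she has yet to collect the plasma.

**What is her mixture missing?**
It needs inhibitory antibodies against tissue factor pathway inhibitor (TFPI). Despite both omissions, plasma TFPI damps weak vesicles, leaving unfinished, poorly repeatable curves on any reader.

**How should she add them?**
She should preincubate the plasma with them for 15 minutes at 37°C, starting at 100 µg/mL and titrating against weak samples and blanks.

**How should she collect the plasma?**
She should choose low-contact-activation citrate tubes, because contact activation could generate thrombin without vesicles. Antibody-treated blanks must stay flat for 90 minutes while day 2 curves finish.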